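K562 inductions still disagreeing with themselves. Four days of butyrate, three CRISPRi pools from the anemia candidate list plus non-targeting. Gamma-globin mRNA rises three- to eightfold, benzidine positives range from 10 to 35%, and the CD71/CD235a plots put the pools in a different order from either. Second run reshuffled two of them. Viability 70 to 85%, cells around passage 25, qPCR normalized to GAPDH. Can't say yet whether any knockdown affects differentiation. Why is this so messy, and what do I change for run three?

Most likely, induction noise is as large as any knockdown effect. Butyrate is a broad HDAC inhibitor that stresses K562 cells and induces only a partial erythroid program. Your assays also measure different things: globin transcription, hemoglobin accumulation, and two markers K562 already expresses, with CD71 also tracking iron and growth. GAPDH shifts and uneven knockdown could add more scatter.

For run three, use early vials of the pools and confirm knockdown on days zero and four. Seed log-phase cells at 200,000 per mL, with an uninduced partner for every pool and a second non-targeting guide. Pilot 0.25 to 1 mM butyrate first, aiming for viability above 85%. Normalize to two references checked for stability, such as RPLP0 and TBP.

Choose one primary readout beforehand. I'd use benzidine, with fresh reagent and 300 cells counted blind. Run three inductions on separate days and compare each pool with its same-day controls.

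Before starting, check the existing data. GAPDH Ct shifting at equal input implicates normalization, while rankings that follow viability suggest toxicity.

Believe an effect that exceeds the spread between controls and repeats with a second guide. If butyrate stays erratic, try low-dose cytarabine or move to HUDEP-2 cells. Hemin could mask defects in iron supply or heme synthesis.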